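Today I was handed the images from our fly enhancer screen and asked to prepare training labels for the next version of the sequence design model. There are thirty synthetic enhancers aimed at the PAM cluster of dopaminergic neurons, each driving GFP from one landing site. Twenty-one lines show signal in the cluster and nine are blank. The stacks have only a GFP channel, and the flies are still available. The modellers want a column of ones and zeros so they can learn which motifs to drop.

If I type nine zeros, I may teach the model to discard motifs that work. A zero should mean that PAM neurons were there and the enhancer failed to drive expression in them. These stacks cannot show the first half of that. A line that lost those neurons, or altered their identity, could be equally blank, and I would be burying a harmful phenotype too.

Does the common landing site help? It controls for position, but neither that nor the bright sister lines tells me which cells these nine stocks contain. Resequencing would not tell me either. I have no good estimate of how often cells go missing, so I must check all nine.

I need a marker that does not depend on the construct, and tyrosine hydroxylase (TH) fits. I will co-stain for TH and GFP with well-separated fluorophores, using about ten age-matched brains per line and a positive line in parallel. TH labels other dopaminergic clusters, so I will locate PAM anatomically, image right through it, and score both channels per brain against control size and brightness.

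GFP in TH-positive PAM neurons earns a one. A normal cluster without GFP earns a zero, valid for this age. If both signals are missing, I will enter "inconclusive" and withhold that sequence from the activity training set.

For those cases, the other clusters give me a staining control. No TH anywhere means I restain. A local absence calls for a second marker, a nuclear stain and an independent transformant, since I could not yet claim cell death or blame the sequence.

My handover will list all three groups, with brain counts and exactly which signals were seen. The screen's hit rate remains active lines divided by all thirty. For now, the nine entries will read "no GFP detected; presence of PAM neurons not assessed."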